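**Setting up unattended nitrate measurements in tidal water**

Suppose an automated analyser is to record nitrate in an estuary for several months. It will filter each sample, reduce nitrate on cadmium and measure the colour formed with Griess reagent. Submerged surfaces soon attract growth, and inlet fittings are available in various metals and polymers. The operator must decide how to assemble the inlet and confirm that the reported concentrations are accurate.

Build the inlet from plastic, with a 0.45 µm polyethersulfone filter. Frequent filter changes are worth trying against fouling.

Copper is the obvious antifouling material, but copper filters suppress between a fifth and most of the signal. This is documented for one estuarine system, and other waters should not be presumed safe. The error escapes routine checks because tidal cycles persist, internal standards bypass the inlet, and clean solutions can read correctly even through copper.

Any copper component that must remain, including a guard, needs testing in freshly collected site water from both high and low tide. Measure triplicates through plastic, copper and plastic again, allowing the water to stand as long as it would in service. If the first plastic result disagrees with an independent, copper-free analysis, service the instrument. If copper lowers the result beyond replicate scatter, remove the component and recheck recovery. Where all results agree, retain it provisionally and schedule independent analyses of water collected away from the inlet.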